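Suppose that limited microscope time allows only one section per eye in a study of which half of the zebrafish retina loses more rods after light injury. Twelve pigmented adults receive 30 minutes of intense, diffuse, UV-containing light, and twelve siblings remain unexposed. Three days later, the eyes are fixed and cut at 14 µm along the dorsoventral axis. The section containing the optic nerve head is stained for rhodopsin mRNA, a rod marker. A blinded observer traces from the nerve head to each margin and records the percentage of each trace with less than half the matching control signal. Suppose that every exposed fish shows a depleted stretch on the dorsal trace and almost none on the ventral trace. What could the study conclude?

Twelve fish all showing the same pattern is hardly chance. If either trace were equally likely to be worse, unanimous agreement would occur about once in two thousand experiments. One section per eye leaves the nasal and temporal retina unsampled, but it is adequate for a comparison along this line.

Loss of rhodopsin mRNA could reflect surviving rods turning down transcription. However, intense light kills rods within the first few days, and day three precedes substantial replacement, so a sharply depleted stretch is reasonable evidence of rod loss, though not a cell count. Comparison with matching control positions also accounts for normal regional differences in staining.

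That leaves the question of whether the two traces represent halves. They start at the optic nerve head, which in zebrafish lies ventral to the retinal center. The dorsal trace is therefore longer and contains the central retina. In a pigmented eye, light enters through the pupil while the iris shades the periphery, so even diffuse illumination can concentrate damage centrally.

For illustration, I can take an arc 100 units long with the nerve head 40 units from the ventral margin. A perfectly centered lesion running from 40 to 60 would occupy a third of the dorsal trace and none of the ventral trace, although each true half lost exactly ten units. Expressing the result as percentages does not fix this, and blinding and replication would faithfully reproduce it. A real dorsal bias remains possible, but I am confident these two percentages alone need not imply one.

The study could conclude that rod signal is consistently depleted dorsal to the optic nerve head in the sampled plane, but not yet that the dorsal half loses more rods. To separate a dorsal lesion from a central one, I would rescore the existing images, dividing each full margin-to-margin trace at its midpoint and comparing depleted lengths on either side. That requires no additional microscope time.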